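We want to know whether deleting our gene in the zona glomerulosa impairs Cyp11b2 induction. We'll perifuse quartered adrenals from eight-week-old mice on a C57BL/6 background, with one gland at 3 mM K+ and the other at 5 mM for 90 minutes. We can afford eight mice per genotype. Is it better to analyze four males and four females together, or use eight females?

Best answer: Combining groups assumes that both have the response you hope to disrupt. If one lacks it in your preparation, its members pull the mean toward zero and widen the scatter, even if both groups respond well as living animals.

In this assay, males seem to be such a group. Their fragments stay near 1.0-fold, while female fragments roughly double the transcript. The mechanism is unknown and the male data are few. On that expectation, though, your mixed controls would average about half a cycle of induction, so even a deletion that abolished it could be missed.

Take the eight females per genotype, and state that your conclusion applies to females. The working protocol includes a night on chow below 0.02% potassium. Its importance hasn't been established, but give it to both genotypes. Confirm that control females shift by about one cycle, then compare each mouse's ΔΔCt between genotypes. If you add males later, first find a stimulus that induces the gene in male controls, and analyze them separately.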